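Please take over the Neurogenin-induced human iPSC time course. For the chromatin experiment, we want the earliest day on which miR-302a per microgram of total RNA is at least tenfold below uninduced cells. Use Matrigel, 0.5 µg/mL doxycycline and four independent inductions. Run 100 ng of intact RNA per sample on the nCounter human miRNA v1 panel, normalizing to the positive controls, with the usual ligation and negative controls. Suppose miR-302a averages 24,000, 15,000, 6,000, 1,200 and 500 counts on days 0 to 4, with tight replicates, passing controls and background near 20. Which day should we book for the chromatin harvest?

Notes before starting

A tenfold drop from 24,000 puts the threshold at 2,400 counts. Day 2 is only fourfold down, day 3 is twentyfold down and day 4 is forty-eightfold down. Subtracting a background of 20 barely changes those ratios. For day 3 to fail, its signal would have to be understated twofold relative to day 0, while day 2 would need to be overstated two and a half times to qualify.

Normalization is where I would expect an error that large. The miR-302 family makes up much of the miRNA in pluripotent cells, so scaling to total miRNA counts would distort its decline. Here, though, the scaling uses positive controls and every reaction receives 100 ng, which gives abundance per mass of total RNA. Differentiating cells may well contain less RNA each, but that would matter for copies per cell, and the criterion is explicitly per microgram.

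The positive controls do not see ligation, so an inhibitor carried over in the later extracts could mimic a decline. The separate ligation controls cover that step and they pass. Uneven loading or small RNA recovery would have to repeat in the same direction across four independent inductions, and with intact RNA and tight replicates I have no reason to suspect it. The probe's own ligation bias cancels when I compare the same sequence across days.

Could related miR-302 sequences contribute counts? Possibly, but they come from the same primary transcript and should fall broadly together. Crowding of the cartridge at day 0 would, if anything, understate the starting level, and there is no control failure suggesting enough compression to rescue day 2. Any remaining undifferentiated cells are already included in the bulk measurement, just as they will be in the harvest.

I will book the chromatin harvest for day 3, using the same Matrigel and doxycycline conditions. It is the earliest sampled day that meets the criterion, and the margins on both sides leave me confident in it.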